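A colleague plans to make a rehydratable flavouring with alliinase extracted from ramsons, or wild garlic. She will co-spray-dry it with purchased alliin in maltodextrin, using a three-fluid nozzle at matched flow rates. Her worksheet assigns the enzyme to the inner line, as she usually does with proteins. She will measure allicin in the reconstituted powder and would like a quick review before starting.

The line assignment is the one substantial thing to revise. It assumes that the protein is the ingredient most at risk, yet garlic alliinase comes through mild drying in maltodextrin almost unharmed. When it is co-dried with alliin at equal flows, placing it inside yields over a fifth less allicin than placing it outside. The loss is in usable substrate, which no later addition of enzyme can replace.

The same benefit is not established for a ramsons extract, but enzyme outside is the sensible first choice. She should prepare both feeds in 3% w/w maltodextrin and deliver each at 2.5 mL/min. Alliin should make up 1–4% of the carrier mass, with about 1 mg of alliinase for every 10 mg of alliin. Suitable temperatures are 120 °C at the inlet and at most 50 °C at the outlet.

An hour after reconstitution, full conversion corresponds to 0.46 mg allicin per mg alliin. Anything less calls for a spike of fresh enzyme to reveal leftover substrate. I recommend approving the worksheet with alliin moved to the inner line and the extract to the outer.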